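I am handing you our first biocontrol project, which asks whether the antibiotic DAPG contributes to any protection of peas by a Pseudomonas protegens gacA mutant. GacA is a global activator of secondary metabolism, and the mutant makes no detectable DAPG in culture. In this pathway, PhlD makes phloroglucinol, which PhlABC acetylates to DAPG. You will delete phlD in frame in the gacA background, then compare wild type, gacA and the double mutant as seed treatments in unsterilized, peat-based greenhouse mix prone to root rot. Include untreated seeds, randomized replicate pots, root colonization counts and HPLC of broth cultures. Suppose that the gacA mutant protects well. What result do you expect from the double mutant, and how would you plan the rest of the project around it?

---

The easy prediction is that removing phlD from a strain making no DAPG changes nothing. I want to see whether that holds once the bacteria leave the flask.

On a germinating pea, the gacA mutant meets exudates unlike broth and might make a little DAPG locally. However, the dependence on Gac is strong in this species, as far as I know, so enough to protect well seems unlikely. I also know that gac mutants tend to overproduce siderophores and grow vigorously, which makes competition for iron or exudates a plausible source of protection. The double mutant keeps those traits, and the root counts will reveal any colonization defect.

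What else does it keep? An in-frame phlD deletion leaves PhlABC intact, so the cell loses only its own supply of phloroglucinol. That compound passes between cells, and unsterilized mix may contain producers. The double mutant could therefore make DAPG from borrowed precursor while testing clean in broth. For that to matter, though, residents would have to feed a heavy seed inoculum, and PhlABC would have to be active without GacA. This is unlikely overall, but the second condition is exactly what would hold if DAPG did contribute. It is a risk of a false negative in the very case the project is meant to detect.

The opposite outcome has an ambiguity too. In P. protegens, I know that phloroglucinol also feeds a signal that activates pyoluteorin production, so lost protection would not uniquely implicate DAPG. Blocking acetylation addresses both problems, since it prevents DAPG synthesis from any source of precursor while preserving phloroglucinol.

I expect, with reasonable confidence, that the double mutant will protect about as well as gacA, with both blank by HPLC. I would build an in-frame gacA phlA strain alongside it and include it in the same trial, replicated enough to detect a partial loss of protection. If both match gacA, I will conclude that its own DAPG contributes little and devote the remaining project to Gac-independent protection, starting with iron competition.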